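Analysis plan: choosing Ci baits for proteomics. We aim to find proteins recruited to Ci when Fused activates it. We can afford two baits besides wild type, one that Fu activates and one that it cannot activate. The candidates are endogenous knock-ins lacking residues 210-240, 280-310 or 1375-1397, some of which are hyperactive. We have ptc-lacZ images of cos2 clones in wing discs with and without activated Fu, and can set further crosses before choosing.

No bait will be chosen from the existing images alone. In cells lacking Cos2, Fu stimulates Ci with all its sites, whereas variants missing a cluster stay level or decline. This includes hyperactive deletions that respond strongly with Cos2 present. We could therefore pick a responsive protein as our negative bait and discard the very partners we seek.

**Predictions.** We will map every deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382. The candidates lose S218, S286/T294 and S1382, respectively, so none is expected to rise without Cos2.

**Genotypes.** Each knock-in will be the sole Ci source, with a dose-matched wild-type control throughout. Fu-independent activity will be measured in cos2 clones, where it may be near maximal, and in discs lacking Fu kinase activity. We will then generate smo and smo cos2 clones, each with and without activated Fu.

**Calculation.** Activity equals clone reporter intensity divided by wild-type border intensity from the same experiment. The Fu effect equals activity with Fu minus activity without it. Tests will be two-sided and separate for each Cos2 background.

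**Controls.** Wild type must rise with Fu in the absence of Cos2. Full-length Ci staining will identify changes in abundance. Anterior Engrailed will be scored because ptc-lacZ can saturate and Engrailed can repress ci.

**Selection.** The responsive bait must rise with Fu when Cos2 is present, and a fall without Cos2 will not disqualify it. The negative bait must show neither that rise nor a difference between borders with and without Fu kinase activity. If no candidate qualifies, we will select none. Pull-downs will use tissue retaining Cos2.

**Limits.** The inhibition is unexplained and rests on limited evidence from tethered Fu, which our smo-matched controls will check. We will not extrapolate it to normal border signaling, and site attributions will require point mutants.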